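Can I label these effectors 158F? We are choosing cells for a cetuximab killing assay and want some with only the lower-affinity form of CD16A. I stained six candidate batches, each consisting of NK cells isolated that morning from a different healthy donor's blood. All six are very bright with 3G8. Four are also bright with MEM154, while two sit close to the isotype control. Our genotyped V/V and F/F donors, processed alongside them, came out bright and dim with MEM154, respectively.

The usual approach is to read strong 3G8 with weak MEM154 as F, and its flaw is that a cell with little receptor may stain weakly with MEM154 even when it carries V. That is a concern in engineered lines such as NK-92, whose CD16 staining can be one or two orders of magnitude below that of blood NK cells. Low density is the probable explanation, and such lines need sequencing because donor controls do not represent them.

Your batches are fresh primary NK cells with bright 3G8 staining, and your controls are the same kind of cell. The usual reading applies, so go ahead.

1. Gate on live, single, CD3-negative, CD56-dim lymphocytes, using the same gates for candidates and reference donors.
2. For each antibody, divide its geometric mean fluorescence by that of its isotype control. Keep the antibodies in separate tubes and the instrument settings constant across samples.
3. Use the 3G8 values to document receptor expression. Small differences are unsurprising, partly because 3G8 binds V somewhat better than F.
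4. Compare each batch's MEM154 value with those of the genotyped donors from that run. You can also divide the MEM154 value by the 3G8 value to allow roughly for differences in expression. Take your reference points from these controls, since numbers from another cytometer are not cutoffs for yours.
5. Call the batches that group with the F/F donor F/F by phenotype, and call the bright ones V carriers. You do not need to separate V/F from V/V for this purpose.

From your description, the two dim batches are the ones you want. Record that they were typed by flow cytometry and use them in the cetuximab assay. There is no need to make matched transfectants or sequence cDNA before proceeding.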